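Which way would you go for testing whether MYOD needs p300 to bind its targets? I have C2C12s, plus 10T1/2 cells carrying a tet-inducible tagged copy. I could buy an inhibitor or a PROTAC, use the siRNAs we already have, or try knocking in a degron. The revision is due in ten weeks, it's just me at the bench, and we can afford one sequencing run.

I'd buy the PROTAC and ChIP endogenous MYOD in C2C12s. Degradation removes both the scaffold and the enzyme within hours, before differentiation changes much. The usual choice, dCBP-1, also removes CBP, so your conclusion would be about p300/CBP.

1. In weeks 1 and 2, test 100 nM to 1 µM dCBP-1 for 1 to 6 hours, blotting p300, CBP, H3K27ac and MYOD. Verify degradation yourself, as cereblon-based compounds can behave differently in mouse cells. Choose the earliest time with good depletion and unchanged MYOD.
2. In weeks 3 and 4, pilot MYOD ChIP-qPCR at Myog, Ckm and a negative region. Differentiate for 24 hours in 2% horse serum before adding drug, so that all arms start in the same state.
3. In weeks 5 and 6, collect three independent replicates each of DMSO, degrader and A-485 (about 3 µM, for the same time). Use roughly 10 million cells per ChIP and add Drosophila spike-in chromatin, since a global loss can disappear in normalisation.
4. Submit the nine ChIPs and a pooled input per condition by week 7, at about 30 million reads each. Book the slot now.

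Loss with both drugs points to acetyltransferase activity, whereas loss with only the degrader suggests a scaffolding role. If degradation fails, A-485 alone still answers the catalytic question.

Use your siRNAs for supporting ChIP-qPCR if the reviewer wants p300 specifically, bearing in mind that CBP can compensate and that two or three days of knockdown can alter MYOD levels and differentiation. A degron would be cleanest for specificity, but making and validating clones would consume your ten weeks.

The 10T1/2 line is better if the question is initial binding, because you can treat before inducing. However, perturbing p300/CBP can change output from the tet cassette, so the same dox may give different amounts of MYOD. Blot the tag in every arm and adjust dox to match before comparing occupancy.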